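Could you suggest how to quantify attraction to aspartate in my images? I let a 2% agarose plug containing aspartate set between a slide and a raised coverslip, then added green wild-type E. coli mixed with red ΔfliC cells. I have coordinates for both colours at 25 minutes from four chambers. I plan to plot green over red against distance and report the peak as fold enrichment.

That peak could greatly exaggerate attraction. Expect red cells to be nearly absent beside the plug and to plateau farther out, probably because filling leaves a stagnant, cell-free layer that only swimmers cross quickly. Even indifferent swimmers would then look enriched.

Run wild type with buffer plugs, and a swimming Tar-deficient mutant with aspartate plugs, also imaged at 25 minutes. Count in 10 µm bands from the actual gel edge, scale each profile to its distant plateau, and divide your test profile by each swimming control. Report those ratios.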